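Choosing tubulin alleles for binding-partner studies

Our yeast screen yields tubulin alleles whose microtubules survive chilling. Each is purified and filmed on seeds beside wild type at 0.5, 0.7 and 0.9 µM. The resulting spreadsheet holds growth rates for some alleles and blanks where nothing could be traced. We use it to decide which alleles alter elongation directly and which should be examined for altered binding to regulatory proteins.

Resolve the blanks before sorting alleles, because scoring them as zero could misclassify the strongest assemblers as inactive.

1. Dilute each unscored mutant, unmixed, in steps from 0.9 µM to 0.1 µM or lower. Tubulin that assembles in solution at standard loading may extend seeds only where wild type cannot.
2. Measure several workable concentrations and fit rate against concentration as v = kC − b. The slope reflects the apparent on-rate, allowing comparison with wild type even without shared concentrations.
3. If none works, combine 0.25, 0.35 and 0.45 µM each of mutant and wild type. These totals match the standard wild-type chambers, which you should run alongside.
4. Include 0.45 µM wild type alone. If it fails while the blends grow, the mutant is contributing.
5. Repeat independently before assigning an allele. A reproducible change in slope or matched rate supports a direct effect, although regulators may also matter.
6. List blends separately, because one ratio cannot establish pure-mutant kinetics. Experience with blending is limited, so consider pelleting warmed mutant to check for polymer or aggregates.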